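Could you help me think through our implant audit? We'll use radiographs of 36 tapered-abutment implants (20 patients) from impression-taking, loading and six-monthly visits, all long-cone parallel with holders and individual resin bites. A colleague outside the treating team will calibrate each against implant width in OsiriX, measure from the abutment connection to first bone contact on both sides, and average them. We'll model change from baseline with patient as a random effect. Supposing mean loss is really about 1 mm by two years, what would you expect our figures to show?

The first consideration is whether projection could create or conceal a change of 1 mm. Altered beam angle shifts the apparent bone margin relative to the implant, but long-cone paralleling with individual resin bites keeps the geometry closely reproducible. The abutment connection is a fixed landmark, and calibration against implant width corrects magnification. Width is a short reference, yet even a 0.1 mm error on a 4 mm implant is only 2.5%, or 0.05 mm on a 2 mm reading. Remaining positioning and reading errors, roughly a few tenths of a millimetre per image, should mostly add scatter.

A second consideration is which loss the images capture. They show mesial and distal bone, so isolated buccal or lingual loss can be missed, and remodelling before impression-taking precedes the first measurement. These limits would matter if the supposed millimetre meant loss around the whole circumference or since surgery. For interproximal change from the recorded baseline, which is what this audit measures, they give no reason to expect a substantial shortfall.

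Implants in the same mouth will also tend to behave alike, but 36 implants are spread across 20 patients and the random effect accounts for that dependence. Assuming, roughly, a standard deviation of change of 0.5 to 0.8 mm, even counting only 20 independent observations gives a standard error of about 0.1 to 0.2 mm, well below the expected change.

The figures should therefore show the distance from connection to first bone contact increasing by close to 1 mm at two years, with a 95% confidence interval of roughly 0.2 to 0.4 mm either side, clearly excluding zero. Individual implants will vary, and loss will probably be fastest around loading and the following months before slowing. The result can be reported as mean interproximal bone loss since impression-taking.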